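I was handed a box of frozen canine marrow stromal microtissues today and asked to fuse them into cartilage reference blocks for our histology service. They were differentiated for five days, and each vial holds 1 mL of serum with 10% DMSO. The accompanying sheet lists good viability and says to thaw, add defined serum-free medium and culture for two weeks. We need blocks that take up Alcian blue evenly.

Even staining depends on the joints, and every joint is made of two former surfaces. So what happens to those surfaces when I follow the sheet? They go from abundant protein to very little in seconds. That can kill the outer cells, presumably by oncotic shock, and leave glycosaminoglycan-poor seams that further culture may never fill. The listed viability doesn't reassure me, since a healthy interior would dominate it.

I need to get the DMSO out while protein stays high. After a 37 °C thaw, I'll wash each vial in 10 mL of warm medium with 90% serum and no DMSO. Then I'll allow five minutes in warm 50% serum and five in 10%, before washing into defined medium. I'll fuse at 2% oxygen, as 20% also gives pale joints.

The evidence is slim, and I can't assume it holds for dogs. I'll pilot both washes beside matched unfrozen microtissues, checking confocal live/dead images and day-fourteen sections. Stromal constructs may remain slightly paler even with careful washing.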